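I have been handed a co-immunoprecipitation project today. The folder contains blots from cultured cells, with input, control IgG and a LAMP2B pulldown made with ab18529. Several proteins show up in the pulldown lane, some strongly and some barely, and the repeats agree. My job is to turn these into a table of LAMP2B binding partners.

Before naming partners, I need to know what was on those beads. This antibody can capture plenty of LAMP2A too, bringing along its associates, such as CD63 and Alix. Repeats and IgG would never expose that.

Since the evidence rests on one human line, I will test our eluate with anti-LAMP2A ab18528. If it is positive, I will redo the precipitation in LAMP2A-only knockouts, checking that LAMP2B and each candidate are still expressed. A protein enters my table when it comes down without LAMP2A and fails to come down without LAMP2B.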